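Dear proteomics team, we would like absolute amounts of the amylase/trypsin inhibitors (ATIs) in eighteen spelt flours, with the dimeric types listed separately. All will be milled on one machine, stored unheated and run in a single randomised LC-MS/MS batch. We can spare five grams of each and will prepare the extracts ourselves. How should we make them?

Drift between batches, our clients' commonest concern, won't arise in your single batch. However, any extraction divides a sample into a kept part and a discarded part, and a stronger treatment can put more of the target on the wrong side. Standard doses of the crosslinker DSP, for instance, send most of a fragment of the protein FMRP into the waste pellet, probably by tying it into networks.

If your dimeric ATIs stay in the residue or escape precipitation, spelt will look poorer in them than it is. In bread wheat, hot propanol/Tris/DTT followed by acetone can yield less total ATI than ammonium bicarbonate, especially the dimers 0.19 and 0.53, despite excellent protein yield. The responsible step is unknown and reports conflict, so for spelt this is a suspicion.

Please start with two 30-minute, room-temperature extractions of 50 mg flour, each in 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, then pool and vacuum-dry. Send replicates of three flours prepared both ways, so that we can compare individual ATIs before you extract the rest.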